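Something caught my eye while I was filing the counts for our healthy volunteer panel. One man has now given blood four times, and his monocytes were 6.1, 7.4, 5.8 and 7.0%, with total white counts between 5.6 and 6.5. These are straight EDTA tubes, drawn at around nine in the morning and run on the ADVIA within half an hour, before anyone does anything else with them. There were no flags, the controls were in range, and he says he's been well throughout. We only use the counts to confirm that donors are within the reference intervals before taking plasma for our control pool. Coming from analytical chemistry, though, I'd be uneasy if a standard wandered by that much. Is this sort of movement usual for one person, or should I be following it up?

That amount of movement is entirely usual for one person, and there's nothing to follow up. His results average 6.6% with a coefficient of variation (CV) of about 11%, and monocytes in a healthy person typically vary by around 10 to 20% of their own mean between visits.

Unlike a standard, the sample really is different each time. Monocytes mostly circulate for only a day or so and move on and off the vessel walls, and their percentage also shifts whenever neutrophils or lymphocytes change. Counting statistics contribute too: among roughly 10,000 white cells, only about 650 are monocytes, which gives a CV of around 4% from sampling alone. Your controls are the true equivalent of a standard, and they were in range.

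The absolute count is the better figure to judge him by. His works out at roughly 0.3 to 0.5 × 10⁹/L, comfortably inside a typical adult interval of 0.2 to 0.8, and his total white count is steady. I'd only look further if it stayed above your laboratory's upper limit on repeat visits, or came with flags, other abnormal counts or symptoms.

You can file these and keep using his plasma for the pool.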